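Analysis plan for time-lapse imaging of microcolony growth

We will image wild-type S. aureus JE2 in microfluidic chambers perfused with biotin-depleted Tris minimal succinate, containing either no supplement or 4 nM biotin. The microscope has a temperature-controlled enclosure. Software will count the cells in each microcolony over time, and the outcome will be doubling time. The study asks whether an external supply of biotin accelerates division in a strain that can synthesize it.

The conventional design would hold the enclosure at 37°C and interpret equal rates as no benefit, but that temperature can mask the response. In shaken cultures in this medium, 4 nM biotin lowers JE2's doubling time by approximately a third at 30°C, without a detectable change at 37°C. Findings are inconsistent between laboratories, and the effect is unproven in perfused chambers. We will therefore start from 30°C and verify the response with our own strain, medium and device.

Each of three independent cultures will be washed, diluted and divided among four conditions, comprising 0 and 4 nM biotin at 30°C and 37°C. For each microcolony, we will regress the natural log of cell number on time during exponential growth. Doubling time will equal ln 2 divided by the slope. Values will be averaged within each culture and condition, so that cultures serve as the replicates.

We will report the ratio of supplemented to unsupplemented doubling time, with a confidence interval, separately for each temperature. The ratio at 30°C will be the primary result.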